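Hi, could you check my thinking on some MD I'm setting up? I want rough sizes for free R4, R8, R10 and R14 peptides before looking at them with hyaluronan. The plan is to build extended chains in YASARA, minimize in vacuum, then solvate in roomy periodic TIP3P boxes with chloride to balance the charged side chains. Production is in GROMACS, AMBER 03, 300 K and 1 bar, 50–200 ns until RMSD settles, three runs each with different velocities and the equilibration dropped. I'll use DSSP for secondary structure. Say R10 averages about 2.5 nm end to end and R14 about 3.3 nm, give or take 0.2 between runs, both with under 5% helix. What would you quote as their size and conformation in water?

Your extended start is worth considering, since all three runs share it and a settled RMSD wouldn't reveal a missed helix. However, short, flexible chains rearrange over nanoseconds to tens of nanoseconds, and your averages are already well below the fully stretched lengths of roughly 3.5 and 5 nm. Helix nucleation can be slower, but a hidden stable helix would have to overcome repulsion between charges on every residue, with little salt to screen them. That is unlikely at these lengths.

The other difference is between your model and real water. Force-field errors won't cancel across repeats, but AMBER 03 tends to favour helix and TIP3P tends to favour compact chains. You would be finding expanded, nonhelical peptides despite both biases, which supports the reading. The distances could shift by a few tenths of a nanometre, which is tolerable for rough sizes.

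I'd quote mean end-to-end distances of about 2.5 nm for R10 and 3.3 nm for R14, each ±0.2 nm between runs, and describe both as flexible, fairly extended, disordered chains with under 5% helix. They probably have local polyproline II character, which DSSP may label as coil. State the force field and that the water contained only neutralizing chloride, since added salt may shorten them somewhat.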